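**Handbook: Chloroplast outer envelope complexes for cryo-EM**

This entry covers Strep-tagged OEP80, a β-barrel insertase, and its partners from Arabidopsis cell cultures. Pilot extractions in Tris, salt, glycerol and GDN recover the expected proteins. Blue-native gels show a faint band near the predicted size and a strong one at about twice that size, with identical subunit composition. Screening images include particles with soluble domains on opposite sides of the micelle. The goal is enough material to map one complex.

Most people would first collect the late edge of the size exclusion peak and clean up the rest computationally. That sacrifices most of a scarce sample. The doubled size and opposed domains suggest that barrels are pairing in detergent, which can also alter their conformation. Aim to prevent this during extraction.

1. **Choose an additive.** Begin with 200 mM arginine, which probably weakens nonspecific contacts. It favors single copies of a related fungal complex, but its value for OEP80 needs testing.
2. **Screen for candidates.** Heat purified protein with additives from 20 to 95 °C at 1 °C per minute, including buffer and water controls. Record both aggregation and unfolding. These do not report oligomeric state, so test hits in a purification, where a lower dose may suffice.
3. **Add arginine before detergent.** This is the critical step, since reversal of pairing is unproven. Suspend cold membranes at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, 200 mM arginine and protease inhibitors. Check buffer pH, which arginine can shift. Add 2% GDN and extract overnight.
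4. **Maintain it on the resin.** Capture crowds the complexes together. Bind clarified extract to Strep-Tactin in the cold, and wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 200 mM arginine and 0.02% GDN. Release the protein by including 2.5 mM desthiobiotin.
5. **Remove it by size exclusion.** Use 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN, then concentrate to about 5–6 mg/mL for grids.
6. **Compare treated and untreated batches on blue-native PAGE.** Include the concentrates in case pairs return. Adopt the lowest dose yielding mainly single complexes.
7. **Inspect SDS gels and 2D averages.** A smaller species could reflect a lost subunit, and some dimers are likely to persist.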